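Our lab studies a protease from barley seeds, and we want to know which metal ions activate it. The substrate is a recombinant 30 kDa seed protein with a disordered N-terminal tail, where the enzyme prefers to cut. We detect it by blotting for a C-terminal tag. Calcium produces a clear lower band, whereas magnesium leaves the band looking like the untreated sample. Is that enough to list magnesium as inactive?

An unchanged band arises either when nothing is cut or when so little is removed that the product runs with the substrate. Losing a short N-terminal peptide would leave your tag and nearly all the mass in place. Because cofactors can alter how far in a protease cuts, the calcium lane only proves that larger losses are visible.

Whether magnesium causes such trimming here is unknown, but you can check directly. Make a substrate with a single dye on a cysteine at the extreme N-terminus, and purify away unattached dye. Collect time courses with each ion, with no added metal, and with no protease. Separate them on a peptide-retaining gel such as Tris-Tricine, leaving the front on the gel, and image all of each lane before staining.

Call magnesium activating if any fluorescent product, however small, grows above both controls. Confirm that the parent signal drops correspondingly and that a catalytically inactive enzyme preparation gives no product. If magnesium still matches the controls, report no detectable activation under those conditions.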